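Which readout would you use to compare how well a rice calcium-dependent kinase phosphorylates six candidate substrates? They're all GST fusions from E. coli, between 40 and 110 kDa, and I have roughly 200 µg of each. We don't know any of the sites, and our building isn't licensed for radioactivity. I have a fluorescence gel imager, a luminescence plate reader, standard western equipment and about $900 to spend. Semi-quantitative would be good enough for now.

I'd use Pro-Q Diamond phosphoprotein gel stain, provided your imager can excite at around 532 to 555 nm. It needs no site information, fits your budget and separates substrate signal from the kinase's autophosphorylation.

Start with 20 pmol substrate (0.8 to 2.2 µg) and 50 to 100 ng kinase in 25 µl of 25 mM Tris pH 7.5, 10 mM magnesium chloride, 0.5 mM calcium chloride, 1 mM DTT and 200 µM ATP. Run reactions for 5, 15 and 45 minutes at 30°C. Include each substrate without kinase, GST with kinase, and a reaction with 2 mM EGTA replacing calcium. Run kinase alone first, to see whether it overlaps a substrate.

After imaging, stain the same gel with Coomassie. Subtract the no-kinase signal and compare per mole of full-length substrate, since your sizes differ nearly threefold. Destain thoroughly, and remember that several sites on one protein will boost its signal.

A strong no-kinase band may be background staining or phosphate added in E. coli, which could occupy sites and make a good substrate look poor. Check it with and without lambda phosphatase. If the signal drops, dephosphorylate that substrate, remove the phosphatase by glutathione repurification and repeat the kinase reaction before ranking it.

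If signals are too faint, try ATPγS with PNBM alkylation and a thiophosphate ester antibody, after checking that your kinase accepts ATPγS. Phos-tag is a good follow-up for the fraction phosphorylated, though large fusions may shift poorly. I'd save ADP-Glo for kinetics on the best substrates, because it also counts autophosphorylation and contaminating bacterial ATPases.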